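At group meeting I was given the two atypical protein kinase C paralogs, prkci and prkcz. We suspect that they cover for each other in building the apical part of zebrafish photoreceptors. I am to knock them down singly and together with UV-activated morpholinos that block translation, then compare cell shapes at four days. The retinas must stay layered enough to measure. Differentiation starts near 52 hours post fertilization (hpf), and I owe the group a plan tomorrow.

Most people would switch on the lamp at about 50 hpf, to leave early development alone for as long as possible. But the cells would then enter differentiation with their kinase supply nearly untouched. Freeing the morpholino, binding the message and losing old protein can take almost a day, so even 42 hpf is likely to be too late. Here I might mistake an ineffective single knockdown for redundancy.

My starting time is therefore onset minus 22 hours, or 30 hpf. I accept that layering is unfinished then, because the declining pool of kinase will probably support most of it.

I will begin by annealing each morpholino to its photocleavable sense partner at roughly 1:1. I will lengthen the exposure of 5 hpf embryos until they resemble conventional morphants, which might take around 20 minutes.

Next comes a pilot at 24, 30, 36 and 42 hpf, from which I will pick the latest time with a solid phenotype and preserved layers. Neither the length of the delay nor its explanation is firmly known, so any apparently unaffected group needs a protein stain at 52 hpf. Each injection mix also gets unirradiated siblings, kept until fixation to catch gradual leakage.

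Before scoring shape, I will count differentiated cells. Rod numbers could fall by half or more, and removing both paralogs may leave almost no photoreceptors to measure. Where cells remain, I will divide the length between the outer limiting membrane and the inner segment tip by the length between the outer plexiform layer and that tip, and present this fraction with the counts.

If the group wants a test that really starts at 50 hpf, I will add a kinase inhibitor then. It acts on enzyme that is already there, so it can expose a requirement that late uncaging would miss.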